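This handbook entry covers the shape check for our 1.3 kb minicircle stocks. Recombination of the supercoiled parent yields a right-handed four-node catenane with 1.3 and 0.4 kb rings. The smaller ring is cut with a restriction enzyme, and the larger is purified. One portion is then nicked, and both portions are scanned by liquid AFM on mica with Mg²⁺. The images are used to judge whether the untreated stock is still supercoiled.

1. Use the conventional interpretation. Nicked DNA can look more bunched when a right-handed partner ring induces a positive fold, but digestion has removed that partner here.
2. Count self-crossings per circle over several fields for each portion. Averages are needed because magnesium deposition leaves few crossings on circles this small.
3. Expect the nicked portion to be the more open one, since it has neither supercoiling nor a link to fold it.
4. Record the stock as supercoiled if it is clearly more crossed or compact than that reference. Settle close calls on a gel.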